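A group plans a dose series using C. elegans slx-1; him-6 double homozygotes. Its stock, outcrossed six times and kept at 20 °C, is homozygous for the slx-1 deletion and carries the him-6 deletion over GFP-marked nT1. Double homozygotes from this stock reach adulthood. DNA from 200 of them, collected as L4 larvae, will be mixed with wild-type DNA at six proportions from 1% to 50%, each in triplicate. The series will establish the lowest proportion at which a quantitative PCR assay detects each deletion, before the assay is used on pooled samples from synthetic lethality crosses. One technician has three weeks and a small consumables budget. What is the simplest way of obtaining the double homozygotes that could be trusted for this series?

Is there any reason not to pick the non-green progeny of green mothers? The slx-1 deletion is fixed, so only him-6 segregates, and animals lacking marked nT1 should be double homozygotes. They reach adulthood, so they will be available at L4.

Could maternal rescue mislead me? Maternal HIM-6 may help these animals survive, but it cannot put a wild-type allele into their genomes, and this assay reads DNA. Any sterility is likewise irrelevant, because each generation comes from balanced mothers.

Could recombination separate the deletion from its balancer? The him-6 locus lies in the part of chromosome IV that nT1 balances, and the mothers retain a functional copy, so I expect exceptions to be rare. Breakdown of the stock remains a small risk, and it would matter if a non-green wild-type lineage took over a plate.

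Would an occasional picking error spoil the series? Suppose ten of the 200 were heterozygotes. They would contribute ten wild-type him-6 copies out of 400, or 2.5%, making the nominal 1% point 1% × 0.975 = 0.975%, with slx-1 unaffected. That is negligible for a detection limit, so genotyping individual worms would buy almost nothing.

Is hand-picking practical? With the usual marked nT1, the aneuploids and balancer homozygotes die, leaving about one non-green animal for every four green ones. Finding 200 means inspecting roughly 200 × 5 = 1,000 larvae, which is about a day's work.

What would I do, then? I would let green hermaphrodites lay at 20 °C, pick 200 non-green L4 progeny under a fluorescence dissecting microscope, and extract them as one pool. My two precautions would be to wash off bacteria, whose DNA could distort mixing by mass, and to check an aliquot by PCR at both loci before making the mixtures. I am highly confident that it will show both deletions with little or no wild-type product.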